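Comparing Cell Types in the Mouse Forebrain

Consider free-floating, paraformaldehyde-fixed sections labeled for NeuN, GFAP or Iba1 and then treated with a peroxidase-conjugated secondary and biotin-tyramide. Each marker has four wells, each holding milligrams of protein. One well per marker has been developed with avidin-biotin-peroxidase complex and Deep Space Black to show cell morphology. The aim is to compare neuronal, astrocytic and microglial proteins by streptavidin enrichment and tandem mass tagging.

Count the developed wells as replicates. Discarding them over presumed interference wastes tissue and precision, because after strong lysis they yield profiles much like those of unstained wells.

Sonicate every well's tissue separately in 50 mM triethylammonium bicarbonate containing 4% SDS and 1% deoxycholate. Heat for one hour at 99 °C, dilute to 2% SDS for enrichment, and tag each digest individually, recording its staining status. Confirm by clustering that developed wells join their own cell type. The evidence is modest and allows small effects on single proteins, so model staining or exclude those wells if consistent shifts exceed replicate scatter.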